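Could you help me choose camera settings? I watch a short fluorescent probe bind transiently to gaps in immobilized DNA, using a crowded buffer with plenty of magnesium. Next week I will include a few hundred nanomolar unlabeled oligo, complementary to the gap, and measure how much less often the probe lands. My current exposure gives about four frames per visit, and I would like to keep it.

Your complementary oligo will be free in solution while the probe is bound. At 100–600 nM, it can markedly shorten visits even without a toehold, so four-frame events may slip below detection and masquerade as blocked landings.

Shorten the exposure, then titrate matched and single-mismatch oligos separately, starting from zero. At every concentration, fit dwell times and count arrivals independently. Expect dwell to drop along with total binding, with much weaker suppression from the mismatch. Findings elsewhere are mixed, so check your curve, and assume pure blocking only if dwells remain level.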